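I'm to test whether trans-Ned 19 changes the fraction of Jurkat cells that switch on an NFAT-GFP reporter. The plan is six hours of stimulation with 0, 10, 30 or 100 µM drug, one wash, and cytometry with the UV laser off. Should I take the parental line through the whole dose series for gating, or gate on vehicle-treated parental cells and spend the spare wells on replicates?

The cheaper layout defines "negative" with cells that lack something the test cells contain. A detector adds up all the light in its band, so any background that differs between blank and sample gets credited to the target. People who follow crosslinking in silk and tissue-matrix gels meet this too: the matrix's own glow drops once the reagents go in, possibly through oxidation, and a blank without peroxide misses the drop, so crosslinking reads low.

My error would run the other way. Trans-Ned 19 is fluorescent, and although it's excited in the UV, it can show in the GFP channel with that laser off. Loaded negative cells could creep over a vehicle gate, giving a repeatable, dose-dependent rise that I'd call NFAT activation. For Jurkat cells on our instrument that's only a suspicion, but extra replicates can't test it.

So I'll take the first route. Parental cells get every concentration, with the same stimulation, six hours, wash and settings. I'll put each dose's cutoff at the 99.5th percentile of its own parental sample, and apply it only to reporter cells given that dose. Laying the vehicle gate over the treated parental cells will tell me how many false positives it would have let in.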